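**Using inhibitors in growth assays**

A gene that stays quiet after a division blocker is washed out seems unrelated to dividing cells. In juvenile liver flukes given prolonged, high-dose hydroxyurea, that reading can be wrong: division itself remains low days later, possibly because the stem cells are dead. Heavy exposure can disable the cells an experiment relies on.

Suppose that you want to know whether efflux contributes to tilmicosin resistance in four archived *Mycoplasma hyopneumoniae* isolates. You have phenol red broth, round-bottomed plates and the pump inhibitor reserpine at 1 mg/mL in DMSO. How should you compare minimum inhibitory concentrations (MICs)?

This also involves lengthy contact with a blocker, whose collateral damage could be misread as specific. Reserpine replaces hydroxyurea, and bacterial multiplication replaces stem-cell division. The error here is a false positive, since poor growth delays acidification and suggests restored susceptibility.

The customary 20 µg/mL reserpine inhibits *M. hyopneumoniae* on its own. At 5 µg/mL, the few strains characterised grow normally, and some MICs still fall several hundredfold.

1. Dilute the stock 1:100 in medium and use 100 µL per 200 µL well, giving 5 µg/mL.
2. Match the 0.5% DMSO in comparison wells.
3. Grow each isolate with reserpine alone and solvent alone. If reserpine delays colour change, reduce it.
4. Once these controls agree, treat a reproducible MIC reduction of at least fourfold as suggesting efflux.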